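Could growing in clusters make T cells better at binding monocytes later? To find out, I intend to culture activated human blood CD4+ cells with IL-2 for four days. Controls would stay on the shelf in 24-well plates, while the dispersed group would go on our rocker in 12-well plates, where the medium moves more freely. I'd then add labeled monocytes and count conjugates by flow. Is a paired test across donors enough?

The switch from 24-well to 12-well plates stands out. It spreads your dispersed group over roughly double the area, so you are changing geometry along with motion. Rocked CD4+ cells can display less ICAM-1 and CD25 despite IL-2, and the extra area may contribute. ICAM-1 is an adhesion molecule, so that could matter directly for conjugates. A paired test cannot untangle these influences.

Add a 12-well plate on the shelf, seeded from the same activated pool and matched to the rocked plate for volume, density and feeding. Verify that the rocked cells are less clustered and equally viable. Because the marker changes vary between labs, stain all three groups yourself at seeding, around day two and before adding monocytes.

Record brightness over the entire live population as well as the positive fraction, which can miss dimming. Work out log2(rocked intensity / shelf intensity) for the matched plates, and use about three donors to judge how many you'll finally need.

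With stable markers throughout, run your paired test as intended. With a plate effect alone, run it on the two 12-well groups. With a rocking effect, describe any conjugate difference as possibly due to agitation and cell state as well as earlier contact.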